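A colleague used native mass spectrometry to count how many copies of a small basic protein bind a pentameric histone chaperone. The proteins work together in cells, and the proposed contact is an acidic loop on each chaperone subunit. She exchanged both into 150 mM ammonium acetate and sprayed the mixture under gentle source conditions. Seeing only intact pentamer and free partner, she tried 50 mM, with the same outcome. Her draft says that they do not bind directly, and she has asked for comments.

The conclusion is premature until she has tried about 5 mM ammonium acetate. Although this salt evaporates during electrospray, it screens charges in the capillary just as NaCl does. A weak electrostatic complex can therefore be gone before spraying begins, and gentle voltages cannot restore it. Even 20 mM may leave little complex, so 50 mM was not a decisive test.

She should exchange both proteins thoroughly into 5 mM ammonium acetate near neutral pH. Carryover matters, because a 150 mM stock contributing 3% of the volume nearly doubles the salt. Any additive must be counted in the ionic strength, I = ½Σcz², using each ion's concentration c and charge z.

Next she should add the small protein in roughly twofold molar excess, incubate for five minutes on ice, and check for precipitation. Aggregation would rule this approach out. If the sample stays soluble, she should record the mixture and each protein alone with identical settings. The number bound is the complex mass minus the pentamer mass, divided by the partner mass. Five loops need not mean five occupied sites.

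She should then repeat at 10, 20, 50 and 150 mM. These starting values have limited support, and the series will reveal her own pair's tolerance.

Low salt also favors nonspecific association, so she needs an independent check in solution. Microscale thermophoresis in 20 mM HEPES, 5 mM NaCl, pH 7.2, with 0.05% Tween 20 can test whether neutralizing the acidic loop weakens binding. If she adds gel filtration, it should also start at 5 mM NaCl, since 10 mM may already be disruptive. Free basic protein may stay on the resin, which is tolerable provided she judges binding by co-elution against single-protein controls.

The revised draft should state the ionic conditions. Whether this contact operates in cells, perhaps aided by avidity or other partners, remains a separate question.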